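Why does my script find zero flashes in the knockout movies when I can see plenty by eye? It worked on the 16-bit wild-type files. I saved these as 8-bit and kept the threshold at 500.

An 8-bit image tops out at 255, so no pixel can ever cross your threshold of 500.

Re-export the knockout movies from the original files as 16-bit, without rescaling, and rerun the script. Converting the 8-bit copies back won't restore the lost values. Avoid simply scaling the threshold down, too, because conversion often uses each movie's display range.

If the originals are gone, convert copies of the wild-type movies the same way and detect flashes in both as a rise over each mitochondrion's background-subtracted baseline, starting around 20%. Check a few movies by eye, and reacquire if the peaks are clipped at 255. That relative threshold is worth using on 16-bit data as well, since expression differences can otherwise look like a genotype effect.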